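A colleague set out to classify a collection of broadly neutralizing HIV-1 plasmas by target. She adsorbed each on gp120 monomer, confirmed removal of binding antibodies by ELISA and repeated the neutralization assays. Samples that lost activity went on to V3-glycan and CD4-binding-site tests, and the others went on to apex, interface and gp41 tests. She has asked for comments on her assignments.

Her second group needs V3-glycan testing too. Broad N332-dependent activity can survive monomer adsorption, perhaps in half of such plasmas, so her sorting may credit it to other sites. She should run every sample against single and double N332-supersite glycan knockouts and their parent pseudoviruses. The doubles catch antibodies that use neighboring glycans. Consistent titer losses in four or more backgrounds, preferably across subtypes, indicate N332 dependence even where the beads did little. Experience differs among labs, so she should also count how often her two assays disagree.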